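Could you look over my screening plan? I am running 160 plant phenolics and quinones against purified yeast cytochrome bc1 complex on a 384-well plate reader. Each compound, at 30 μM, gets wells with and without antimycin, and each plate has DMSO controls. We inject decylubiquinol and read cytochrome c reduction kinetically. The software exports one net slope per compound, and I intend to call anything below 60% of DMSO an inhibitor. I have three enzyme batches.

Change the export first, so that you keep both initial slopes. Phenolics and quinones can carry electrons outside the enzyme, and that route may run faster when antimycin removes the competition for substrates. A compound can therefore cross your cutoff just by speeding up its own blank.

1. Save the total slope T, the antimycin slope B and the net S = T − B.
2. Calculate changes from DMSO on the same plate, with confidence intervals across batches. Use ΔS = ΔT − ΔB to trace each hit to its source.
3. Advance hits whose T drops while B stays level. Flag those with raised B and steady T as suspected interference, and those with raised B and lowered T as possibly mixed. Repeat any whose ΔT is too imprecise to classify.
4. Titrate the hits and display all three slopes on one absolute scale.
5. Run compounds that raise B in enzyme-free wells with cytochrome c, quinol and both. Quiet wells cannot exclude a bypass that needs the preparation.
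6. Test those compounds on mitochondrial oxygen consumption before accepting or rejecting them, because interference can also cover up a real inhibitor.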